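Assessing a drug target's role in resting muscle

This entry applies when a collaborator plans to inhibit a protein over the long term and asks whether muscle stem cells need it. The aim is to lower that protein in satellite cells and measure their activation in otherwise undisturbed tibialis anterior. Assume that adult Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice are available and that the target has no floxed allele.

Try tail-vein RCAS before commissioning an allele. Its preference for dividing cells makes it easy to overlook, but it reaches enough TVA-expressing satellite cells in this uninjured muscle for a knockdown to be scored. Labs have had differing results, so never skip step 2.

1. Use concentrated RCASBP(A) encoding shRNA and mCherry. Wait three days after tamoxifen, inject on three successive days, and collect three weeks after the final injection. This timing works, though it may not be the best.
2. Run titered control virus first in a few mice with and without TVA, giving continuous EdU through dosing and several days beyond. Count labeled Pax7+ cells at collection. This tests yield, receptor dependence and division history.
3. Check the scrambled baseline. Labeled single cells should be over 95% Pax7+ and under 5% MyoD+, with a small percentage of fibers labeled. This shows whether the method is working, without measuring coverage.
4. Once the pilot passes, compare target hairpins with scrambled virus at equal titer, and verify depletion. Add a tristetraprolin hairpin mix as a positive control, since it raises both measures in step 5.
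5. Score the MyoD+ share of labeled cells alongside labeled fibers per labeled single cell. The ratio alone can mislead because cell loss also increases it.
6. If you will claim fusion, add a collection near day three, when fibers are anecdotally still unlabeled. That argues against direct infection only if satellite cells are already red.

Why would this virus label resting muscle at all? The mechanism is unsettled. It may infect some quiescent cells, or it may catch the few that divide and then settle again. In the second case, your phenotype could concern regaining quiescence.

Accept the project on this basis if pilot labeling is scorable, requires TVA and is mainly EdU-negative. If it fails, or the collaborator needs most satellite cells altered, make the conditional knockout.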